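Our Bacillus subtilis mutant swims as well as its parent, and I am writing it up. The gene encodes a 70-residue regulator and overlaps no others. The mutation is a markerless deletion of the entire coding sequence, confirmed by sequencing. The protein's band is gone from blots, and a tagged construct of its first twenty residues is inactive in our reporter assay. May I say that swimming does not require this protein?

Best answer: A band disappears either because nothing is made or because the remaining product escapes detection. An early stop can cause the latter, leaving a short peptide that may work even though its tagged copy does not. Such an allele needs to be compared, untagged, with one that makes no peptide.

Your mutation removes the entire coding sequence, so no peptide remains and the tagged fragment's behavior has no bearing on the conclusion. You have already tested a true null. Go ahead and report that the protein is dispensable for swimming under your conditions.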